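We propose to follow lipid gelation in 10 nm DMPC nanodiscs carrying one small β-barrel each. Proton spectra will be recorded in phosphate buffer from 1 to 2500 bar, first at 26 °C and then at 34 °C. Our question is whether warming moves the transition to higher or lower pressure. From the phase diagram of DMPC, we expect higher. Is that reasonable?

Review: This prediction carries knowledge of a pure substance over to a mixture, and borrowed rules tend to make a new system look too much like their source. Replication speeds taken from other bacteria, for example, can understate how much of a slow grower's chromosome is already copied, probably explaining why one gene insert can read as a duplication.

Here, a barrel can delay gelation by about 600–650 bar, and simulations suggest that the nearest lipids stay disordered. That would mislead anyone who needed the midpoint's value. You need only the direction in which it moves. With or without protein, the gel is the denser, more ordered state, so a warmer sample needs more pressure to reach it. Your range also leaves ample room for the delay. Run both series as proposed, and expect the transition at higher pressure at 34 °C.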